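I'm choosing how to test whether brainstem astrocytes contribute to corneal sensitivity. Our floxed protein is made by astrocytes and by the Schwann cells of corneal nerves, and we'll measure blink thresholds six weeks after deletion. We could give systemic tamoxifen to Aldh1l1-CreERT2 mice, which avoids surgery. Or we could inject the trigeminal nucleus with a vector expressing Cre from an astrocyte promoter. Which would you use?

With the first option, a single gene's expression decides which cells change anywhere in the animal. A gene can distinguish a cell type from its usual neighbors and still be active in quite different cells elsewhere. In brown fat during cold exposure, dendritic cells share the macrophage marker F4/80, and their division is probably what gets reported as macrophage proliferation.

Your equivalent would be glia along the sensory pathway. If they lost the protein and altered blinking, you would give brainstem astrocytes credit for a peripheral effect.

Despite its reputation, Aldh1l1-CreERT2 can reduce a floxed protein in tongue nerves, where Aldh1l1 is detected in S100-positive Schwann cells. I would suspect the same in cornea, though that needs checking. Choose the local injection, with a control vector in littermates, and verify that deletion stays within brainstem astrocytes. If you also use the transgenic line, co-stain corneal nerves for Aldh1l1 and S100, and compare your protein with tamoxifen-treated Cre-negative littermates. Should staining look unchanged, confirm brain induction and test the nerves for recombination before describing them as spared.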